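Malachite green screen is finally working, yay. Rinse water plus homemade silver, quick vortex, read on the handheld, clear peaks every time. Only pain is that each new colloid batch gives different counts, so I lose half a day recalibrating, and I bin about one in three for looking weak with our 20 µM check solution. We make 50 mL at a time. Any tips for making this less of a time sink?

I'd stop judging batches by raw counts at 20 µM and make bigger lots. Malachite green is cationic and can aggregate the colloid itself. Without added salt, an excess can give poorly enhancing aggregates and less signal than a lower dose, so you may be binning batches that work perfectly well at your screening level.

1. Change the check. Any optimum depends on your colloid and water, so first try a good batch and any rejects you still have at 0.1, 1 and 10 µM final, alongside your usual check. From then on, run a blank and triplicates of clean rinse water spiked at your decision limit. Accept any batch that clearly separates the two. Make dilute standards fresh, because the dye sticks to containers and fades at high pH.
2. Pool your batches. Make five to ten of your usual 50 mL preparations, check each for obvious failure, then combine them and calibrate once. This is safer than scaling up, which changes heating and mixing. Store the pool dark in the fridge, unfrozen, and track it with a weekly control to establish its shelf life.
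3. Shorten the calibration. For a yes/no screen, a blank, a cutoff standard and a higher positive run alongside the samples are usually enough. Report each sample relative to the cutoff standard, using the same baseline-corrected band, such as the one near 1615 cm⁻¹, and repeat borderline results. If your standards lose signal at high concentration, also read samples diluted tenfold, so a heavily contaminated one can't pass as low.
4. Control the aggregation. If you rely on the rinse water to trigger it, try adding sodium chloride at 10, 20 and 50 mM final. Keep the most repeatable condition and read at a fixed time, say two minutes after vortexing. Salt may shift or remove the optimum, so recheck your standards.

If you need concentrations, an internal standard is the better investment. Deuterated malachite green behaves almost identically, though you'll need to check that the handheld can distinguish the two spectra. For occasional difficult samples, standard addition corrects for both batch and matrix effects, provided you stay in the linear range. Commercial colloid is worth pricing too, if you can reserve a single lot.

Before the old lot runs out, measure the same three standards with both. If the responses are proportional, one scaling factor can replace the half day of recalibration.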